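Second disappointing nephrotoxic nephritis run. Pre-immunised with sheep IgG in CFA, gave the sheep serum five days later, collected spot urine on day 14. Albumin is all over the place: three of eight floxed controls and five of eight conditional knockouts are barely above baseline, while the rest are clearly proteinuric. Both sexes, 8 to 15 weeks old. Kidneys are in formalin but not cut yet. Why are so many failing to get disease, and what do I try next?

My best bet is that your serum dose is near the threshold for that batch, so small differences in delivery and susceptibility decide who gets disease. Failures in both genotypes point to the induction, and three of eight versus five of eight tells you nothing about the knockout yet.

Partly missed tail vein injections come next, followed by uneven priming from an unstable CFA emulsion. Mixed sexes and ages add scatter, particularly with a fixed serum volume. Spot albumin also varies severalfold with urine concentration, so normalise to creatinine if you haven't, and check whether failures track with sex, weight, cage or injector.

Cut the kidneys before running more mice. Get PAS sections and stain for sheep and mouse IgG, which will need antigen retrieval after formalin. Weak or absent linear sheep IgG in the non-responders points to delivery. Good sheep IgG with little mouse IgG points to priming, which an anti-sheep IgG ELISA can confirm if you saved serum. If both are present without injury, suspect insufficient serum potency or a resistant background, as C57BL/6 is relatively resistant. Clear injury with little albumin points to the urine sampling or assay. Move the tissue to 70% ethanol or embed it now, since prolonged fixation hampers staining.

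Next, titrate one serum batch in controls at your current dose, 1.5 times and twice that, with four or five mice each. Use one sex at 8 to 10 weeks, dose by weight, warm the tails and record doubtful injections. Prime with about 200 µg sheep IgG in an emulsion that holds as a drop on water. Measure urine albumin to creatinine at baseline and days 2, 7 and 14, since you may be missing an earlier peak, and watch for oedema and weight changes.

Take the lowest dose that makes nearly all controls proteinuric, and freeze some kidney for immunofluorescence. If none does despite good delivery and priming, change the serum batch.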